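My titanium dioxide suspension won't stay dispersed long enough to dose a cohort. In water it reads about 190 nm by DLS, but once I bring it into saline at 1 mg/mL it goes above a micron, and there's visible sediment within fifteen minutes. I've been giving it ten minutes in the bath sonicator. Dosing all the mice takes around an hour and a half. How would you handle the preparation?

I'd coat the particles with albumin before they meet salt, and prepare small portions as you dose. Saline screens the charge that keeps them apart in water, so longer sonication alone won't help.

Make a 2 mg/mL stock in sterile water and sonicate until you get your 190 nm reading. Add low-endotoxin mouse serum albumin and leave it for 10 to 15 minutes. Add concentrated saline last, finishing at 1 mg/mL particles, about 1.5 mg/mL albumin and 0.9% NaCl. For each millilitre, that is 500 µL stock, 150 µL of 10 mg/mL albumin in water, 250 µL water and 100 µL of 9% NaCl. Give controls the same vehicle.

Rehearse without mice, reading DLS at 0, 30 and 90 minutes. A steady size below roughly 300 nm is fine, but check for sediment too, since DLS misses whatever has settled. If it drifts, double the albumin or add salt to each aliquot immediately before use. Invert before every draw, fill one syringe at a time and alternate between groups.

If albumin would interfere with your endpoint, try 5% glucose, which is isotonic without the salt. For oral gavage, simply dose in water.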